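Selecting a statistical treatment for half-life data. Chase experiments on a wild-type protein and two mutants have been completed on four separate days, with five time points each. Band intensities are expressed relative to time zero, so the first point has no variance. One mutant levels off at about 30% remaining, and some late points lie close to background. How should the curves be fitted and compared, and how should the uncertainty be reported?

Fit each day's curve by nonlinear regression, then compare the log rate constants with day as a blocking factor, so that n is four.

- Use Y = P + (A − P)exp(−kt) on unlogged intensities, since logging exaggerates noise near background. Ideally, fit the values before normalisation with A free, because time zero has error too. If only ratios are available, fix A at 100% and omit time zero.
- Set the plateau P to zero where decay is complete, and estimate it for the mutant that levels off. If five points constrain it poorly, share P across days. Support the plateau with residual plots and an extra sum-of-squares F test.
- Keep the faint points after background subtraction, since dropping them biases the fit.
- Compare log k by ANOVA with construct and day as factors, followed by Dunnett's test against wild type. A nonlinear mixed model is an alternative if individual fits are unstable.

Report geometric mean half-lives (ln 2/k) and mutant to wild-type ratios with 95% confidence intervals, calculated on the log scale and back-transformed, and plot each day's points.

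For the mutant that levels off, give the plateau with its own interval, and state that the half-life describes only the degradable fraction. It is shorter than the time to reach 50% remaining.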